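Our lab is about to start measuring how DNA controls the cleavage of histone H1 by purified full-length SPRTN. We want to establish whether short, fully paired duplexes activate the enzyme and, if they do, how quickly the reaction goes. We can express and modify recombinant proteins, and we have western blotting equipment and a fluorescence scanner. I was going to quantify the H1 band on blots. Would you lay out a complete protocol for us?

Quantifying H1 on a blot assumes that cut histone leaves the intact band, and here it might not. Blunt duplexes of 20 or 23 bp make SPRTN remove only about 2 kDa from the labelled C-terminus. A false negative from such a clip is a possibility rather than a documented result, so build in a comparison while looking directly for the peptide.

1. Introduce a cysteine at H1's C-terminus and label it with Cy5. The dye will leave with the clipped peptide. Remove free dye by size exclusion and buffer exchange.

2. Anneal and purify your duplexes, since leftover single strands also activate SPRTN. Prepare one with a 3-nucleotide overhang as a fast-cleaving positive control.

3. Combine 2 µM SPRTN, 1 µM labelled H1 and 2.7 µM DNA in 25 mM Tris-HCl pH 7.4, 150 mM NaCl and 0.5 mM TCEP. Include no-DNA and inactive-enzyme controls. Incubate at 30°C and sample from time zero to two hours.

4. Use an SDS gel that retains 2 kDa peptides, trying Tris-Tricine first. Stop with the front still on the gel and scan each whole lane before staining. This step matters most, because you cannot score a peptide that has run off.

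5. Count any product accumulating above the controls as activation, even the smallest. Record SPRTN's cleavage of itself separately.

6. For rates, divide full-length fluorescence by its time-zero value and fit F(t) = P + (1 − P)exp(−kt), where P is the plateau and k is the rate constant.

7. Blot the no-DNA, test-duplex and overhang reactions too. If the blot shows your duplex working, you can keep it. If only fluorescence does, adopt fluorescence. If neither does and the overhang also fails, troubleshoot the enzyme and gel. If neither does but the overhang works, report your duplex as inactive toward H1 under these conditions.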